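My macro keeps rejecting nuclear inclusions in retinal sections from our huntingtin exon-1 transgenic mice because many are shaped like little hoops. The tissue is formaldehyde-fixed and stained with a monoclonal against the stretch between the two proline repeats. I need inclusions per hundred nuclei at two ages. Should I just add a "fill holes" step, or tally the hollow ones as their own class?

Best answer: Stain again before doing either. Those hoops may reflect your clone, since another antibody to the same domain can label such inclusions throughout. Combine yours with a pure proline-repeat antibody from a different host, without retrieval, and include nontransgenic sections. Compare profiles across the centers and count objects seen in either channel. Filled hoops would argue against general IgG exclusion and suggest that edge and center expose different epitopes. Try several clones if the first fails. Software cannot recover inclusions your antibody missed, and how many it misses is unknown.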